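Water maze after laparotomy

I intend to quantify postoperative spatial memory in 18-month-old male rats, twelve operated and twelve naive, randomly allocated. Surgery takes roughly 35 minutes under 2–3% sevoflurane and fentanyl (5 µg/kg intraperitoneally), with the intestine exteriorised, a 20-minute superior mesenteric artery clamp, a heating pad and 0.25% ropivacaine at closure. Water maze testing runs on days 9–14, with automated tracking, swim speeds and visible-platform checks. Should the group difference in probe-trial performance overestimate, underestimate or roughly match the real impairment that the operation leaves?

The probe difference will reflect the lasting impairment provided that nothing else separating the groups appreciably changes where the rats search on day 14.

The first candidate is anaesthesia, which the naive rats do not receive. Sevoflurane can affect cognition in aged rodents, but persistent deficits are mainly a concern after exposures lasting hours or given repeatedly. Here the exposure is about 35 minutes, with temperature supported and a single small dose of fentanyl, and both drugs will be long gone by day 9. To inflate the result materially, that brief exposure would have to leave a deficit comparable to that from laparotomy and intestinal ischaemia with reperfusion, which is unlikely. Anaesthesia is also part of undergoing an operation, so an anaesthesia-only group is needed only to assign the effect specifically to tissue injury.

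The second candidate is physical debility. Pain or weakness could slow swimming and reduce platform crossings without any memory loss. By days 9–14, however, the wound should be closed and acute illness largely over. The proportion of time spent in the target quadrant is fairly insensitive to modest changes in speed, and the swim-speed and visible-platform checks would expose a handicap large enough to matter.

The third is a compressed measurement range. If the naive rats searched at chance, a further impairment could not show. Rats of 18 months generally still learn the task, although less uniformly than young adults, and a control preference clearly above 25% will confirm that there is room to detect a loss.

The group difference should therefore roughly match the real impairment, with no strong reason to expect bias in either direction. It should be described as the effect of the whole procedure, including anaesthesia and mesenteric ischaemia, on spatial learning and memory in the second postoperative week, using target-quadrant time or mean distance from the platform site as the main measure.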